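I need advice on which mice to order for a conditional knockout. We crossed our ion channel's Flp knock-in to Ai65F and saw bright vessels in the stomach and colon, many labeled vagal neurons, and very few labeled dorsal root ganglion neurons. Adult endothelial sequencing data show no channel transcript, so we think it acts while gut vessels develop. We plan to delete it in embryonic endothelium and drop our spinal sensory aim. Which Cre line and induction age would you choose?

Hold the Cre order until you have examined stomach and colon from Ai65F mice lacking Flp, and keep the spinal aim for now. The reporter alone can produce reproducible tdTomato in gut, bladder and tracheal vessels. That would explain red vessels without adult transcript, and you could spend a year deleting a gene from cells that never expressed it.

1. Collect both organs, and any others in your proposal, from reporter-only animals. Match reporter dosage, staining and exposure. A spare lung block will not do, because lung can be clean when gut is not.

2. Score vessels and neurons separately across genotypes. Your neuronal labeling may require Flp even if the vascular labeling does not.

3. If control vessels are red, report that and remove them from your rationale. An endothelial knockout would then need independent support, such as in situ hybridization in embryonic gut.

4. If control vessels are clean, pursue the developmental idea and choose the induction age from when you detect transcript. This outcome is possible, since the background has been described only qualitatively, by one laboratory, and its cause is unknown.

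5. Record agonist responses from labeled and unlabeled neurons in each ganglion type. Labeled responders divided by all labeled neurons gives predictive value, while labeled responders divided by all responders gives sensitivity. A cross can capture most vagal responders yet miss most spinal ones, so base your spinal aim on the responses.

6. If many responders are unlabeled, repeat the recordings in intact ganglia to exclude a culture effect, and cross to a second reporter. Sparse labeling with both implicates the driver, perhaps through low Flp output. Making it homozygous is a reasonable but unproven option.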